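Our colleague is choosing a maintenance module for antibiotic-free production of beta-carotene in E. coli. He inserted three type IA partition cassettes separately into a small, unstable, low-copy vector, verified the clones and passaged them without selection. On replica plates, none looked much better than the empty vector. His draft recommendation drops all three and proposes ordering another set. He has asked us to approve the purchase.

The purchase should wait, because this screen could reject good cassettes. Type IA ParB proteins spread along DNA from parS. On a small plasmid they can reach and silence replication or resistance genes, canceling the benefit of partition. New cassettes would face the same risk. Terminators will not stop ParB, and spacers are unreliable against a protein that travels kilobases.

He should rebuild each clone with a symmetric, high-affinity lac operator at either end of the full operon and parS, keeping all backbone functions outside. Above all, the backbone must carry lacIq. Without abundant LacI on those operators, a functional cassette may still vanish from most cells within 20 generations. His media must be free of IPTG and lactose, so the pigment genes should use a different induction system.

The decision should rest on plasmid-bearing colonies divided by total colonies at 0, 20 and 40 unselected generations, in triplicate. Because the barrier is inferred from limited retention evidence, he should test each cassette and the empty vector with and without lacIq, and measure copy number by qPCR. Any winner should keep its operators and lacIq in the production plasmid.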